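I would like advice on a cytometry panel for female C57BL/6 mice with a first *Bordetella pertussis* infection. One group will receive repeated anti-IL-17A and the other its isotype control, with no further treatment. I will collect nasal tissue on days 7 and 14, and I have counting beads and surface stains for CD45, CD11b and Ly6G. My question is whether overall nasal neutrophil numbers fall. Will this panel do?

Yes, it will. Extra staining is needed when a conclusion depends on removing nasal neutrophils with anti-Ly6G. In this infection model, that antibody plus a secondary reduces Siglec-F+ neutrophils more consistently than Siglec-F− ones, so a total can conceal a persisting subset. That pattern varies between labs, and you should check it locally if you ever run such a depletion.

Your mice receive anti-IL-17A, and you are asking only about overall numbers. A total answers that directly, whichever subsets contribute to it. With no injected anti-Ly6G, the surface epitope is also free for your stain to bind.

Process both groups together at each harvest, adding a viability dye. Gate live, single CD45+ CD11b+ Ly6G+ cells, and use the beads to convert events into neutrophils per nose. Compare treated mice with isotype controls from the same day, and give the difference with a confidence interval. Go ahead with your surface panel and report the totals.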